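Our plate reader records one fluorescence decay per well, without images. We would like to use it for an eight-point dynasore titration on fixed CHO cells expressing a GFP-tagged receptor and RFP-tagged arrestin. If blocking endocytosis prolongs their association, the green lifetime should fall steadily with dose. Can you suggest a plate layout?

Reserve the first plate for blanks, because added light could also produce that curve. In fixed, mounted MTLn3E cells, dynasore treatment brightens both channels and cuts the apparent eGFP lifetime roughly threefold. Your preparation needs checking, especially without images to reveal haze.

Give cell-free, untransfected and GFP-only wells vehicle or each dose of any candidate inhibitor. Read lifetimes and raw green and red counts before fixation and after all processing.

Set dynasore aside, and titrate an alternative that neither adds counts nor shortens the GFP-only lifetime.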